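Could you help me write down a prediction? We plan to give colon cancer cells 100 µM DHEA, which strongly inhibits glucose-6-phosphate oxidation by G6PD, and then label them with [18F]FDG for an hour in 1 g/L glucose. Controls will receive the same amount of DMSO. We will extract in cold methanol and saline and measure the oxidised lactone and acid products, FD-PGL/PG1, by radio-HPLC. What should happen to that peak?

Solvent effects are the usual worry with a steroid, but your matched DMSO controls cover those. I would look harder at the fact that you know the drug's action on one substrate and will be measuring the fate of another.

Inhibition describes an enzyme, a drug and a substrate together. An analogue may sit differently in the drug-bound enzyme, and in a living cell its product also depends on delivery and removal. Even the sign of the effect can change.

Your expectation rests on glucose-6-phosphate, whereas your peak comes from FDG-6-phosphate. If you predict a fall, you could mistake a real increase for dead drug or faster pentose phosphate flux.

Provisionally, expect a rise. DHEA can increase FD-PGL/PG1 and double or triple tracer uptake, and the more specific G6PDi-1 can raise both too. Yet G6PD knockdown can remove roughly two thirds of the metabolite, while knockdown of hexose-6-phosphate dehydrogenase (H6PD) barely moves it. Substrate-dependent drug action may explain this, as may greater supply or slower removal. The evidence is thin and laboratories disagree, so establish the direction in your line.

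Assay lysates with glucose-6-phosphate and FDG-6-phosphate separately, each with and without DHEA, starting at 30 mM substrate and 0.6 mM NADP+ and reading at 340 nm. Compare both inhibitors in cells. Then knock down G6PD and H6PD separately, confirm depletion by immunoblot at about 72 hours, and credit an enzyme with the peak only if its loss lowers it.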